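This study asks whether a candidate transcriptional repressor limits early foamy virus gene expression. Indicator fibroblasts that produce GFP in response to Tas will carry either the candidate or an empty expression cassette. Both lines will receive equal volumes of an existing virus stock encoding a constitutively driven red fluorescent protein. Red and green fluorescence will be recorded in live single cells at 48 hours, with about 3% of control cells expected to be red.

A constitutive marker labels infected cells whether or not they make Tas, and most may not. Tas depends initially on a weak internal promoter, while silent or defective genomes can still express the marker. We will therefore assume that about 10% of red cells are green. Assuming 50% would undersize acquisition fivefold.

**Pilot.** Support for this assumption is limited to one construct, cell line and time point. A low-multiplicity infection of each line will establish f, the red fraction, and p, the proportion of red cells that are green.

**Acquisition.** Each arm will be sized separately as N = k/(f × p), with a target of k = 900 double positives. This gives a relative standard error for p of about sqrt((1 − p)/k), or 3%. Controls with f = 0.03 and p = 0.1 require 300,000 cells. A repressed arm with f = 0.01 and p = 0.01 would require nine million.

**Outcomes.** We will compare both p and red titer, estimated as f times the cells present at infection, divided by stock volume. Internal promoter repression should affect p more than titer. Any confirmation with a Tas-linked marker will be judged chiefly on titer, since that marker omits inactive infections and retains high overlap under inhibition.

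**Controls.** An unrelated vector constitutively expressing linked RFP and Tas should turn most red cells green. This verifies the indicator, though possibly at higher Tas levels than infection supplies. Integration will be assessed by colony counts after drug selection, using a single-cycle vector with a constitutive resistance gene and an integrase inhibitor control. To exclude secondary spread, adding that inhibitor at 24 hours must leave the 48-hour outcome unchanged.

**Interpretation.** Red-only cells will be described as lacking detectable Tas activity. Latency will be claimed only after reactivation, because this assay cannot separate it from genome defects or cassette effects.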